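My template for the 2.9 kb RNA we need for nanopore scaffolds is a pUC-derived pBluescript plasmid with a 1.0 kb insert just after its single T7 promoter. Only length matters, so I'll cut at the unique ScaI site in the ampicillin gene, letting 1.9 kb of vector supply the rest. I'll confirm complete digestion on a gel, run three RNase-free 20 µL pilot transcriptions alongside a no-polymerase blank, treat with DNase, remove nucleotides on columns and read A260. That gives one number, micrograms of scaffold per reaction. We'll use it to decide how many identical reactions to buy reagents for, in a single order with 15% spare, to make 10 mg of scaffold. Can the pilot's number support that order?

Your gel covers uncut template, the DNase, columns and blank cover absorbance from DNA and free nucleotides, and ordering identical reactions avoids any change of scale. The pilot should therefore measure total RNA well. Treating that as micrograms of scaffold assumes that nearly all of it reaches the ScaI end.

That is usually reasonable for a run-off template cut just after the insert, where the polymerase never enters the backbone. Yours must cross 1.9 kb of vector, and in pBluescript that route runs through the pUC origin before reaching the ampicillin gene. The origin encodes the small replication regulator RNA I, which ends in a hairpin and a run of uridines, and you would be transcribing it in its terminating direction. T7 polymerase can stop at such structures. I would therefore expect some product of roughly 2.1 kb alongside the 2.9 kb RNA, although I can't say how much under your conditions.

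An RNA that long would be retained by the column and counted by A260. It would be absent from the blank and invisible on your digestion gel, and all three pilots could agree closely while containing it. Your 15% spare is used up once about 13% of the RNA mass is short, even with no other losses. Since length is the one property you need, that risk could leave the order well short.

So don't order from A260 alone. Run the pilot RNA on a denaturing gel with an RNA ladder and measure the fraction of its mass at 2.9 kb. Then size the order from that full-length yield, allowing for recovery losses if shorter products have to be removed.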